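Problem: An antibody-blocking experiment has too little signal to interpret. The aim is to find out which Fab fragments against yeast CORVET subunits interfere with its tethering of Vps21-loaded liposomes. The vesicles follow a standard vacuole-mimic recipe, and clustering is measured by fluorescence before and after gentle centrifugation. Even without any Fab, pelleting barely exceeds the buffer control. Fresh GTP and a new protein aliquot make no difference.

Likely cause: The membranes are short of PI3P. Standard recipes provide 1–2 mol%, which serves for HOPS, but efficient CORVET tethering calls for five to ten times more. Replacing the protein leaves that shortage untouched.

Remedy: Reformulate at 10 mol% long-chain PI3P, subtracting the difference from PC. The other molar percentages are PC 37.6, PE 18, PS 4.4 and PA 2, all dilinoleoyl, with soy PI 18, ergosterol 8, diacylglycerol 1 and fluorescent PE 1. Before adding any Fab, confirm that 1 − (fluorescence remaining / initial fluorescence) stands well above both buffer-only and Rab-free controls.

If the problem persists: Look for substitutions in the lipid record. Neither palmitoyl-oleoyl stocks nor a reduced dilinoleoyl PC/PE formula will work, even with the added PI3P. HOPS with Ypt7 can expose a handling fault, but may perform well on lipids that CORVET cannot use.

Limits: Support for the exact level is slim, and it may vary with curvature, Rab density and CORVET concentration. Verify it with several PI3P levels reaching at least 10 mol%, holding PC plus PI3P at 47.6.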